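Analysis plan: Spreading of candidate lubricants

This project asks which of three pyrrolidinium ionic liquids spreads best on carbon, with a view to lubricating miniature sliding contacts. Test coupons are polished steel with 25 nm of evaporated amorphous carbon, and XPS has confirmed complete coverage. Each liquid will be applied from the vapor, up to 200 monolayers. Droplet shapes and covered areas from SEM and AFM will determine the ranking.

The usual analysis would assign every droplet to carbon on the strength of the initial XPS, but that cannot show whether the coating outlasts contact with the liquid. Ionic liquids can displace evaporated carbon, so our ranking could partly reflect steel.

For imidazolium salts on 20 nm of carbon over indium tin oxide, openings are plausible at roughly 100–200 monolayers. The evidence is largely qualitative and may not transfer to our materials, so we will establish each lubricant's limit.

1. We will apply 25, 50, 100, 150 and 200 monolayers to coated and bare coupons, retaining undosed examples of each.
2. Before measuring anything, we will survey gaps and pinholes by SEM at 20,000–100,000× for steel texture, receding carbon and unusually small droplets.
3. Suspect sites will be checked for AFM steps near 25 nm. Returning iron peaks would support damage, although liquid could conceal them.
4. We will rank the lubricants at a single dose below all three damage onsets, omitting coating edges. If no dose qualifies, we will go lower.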